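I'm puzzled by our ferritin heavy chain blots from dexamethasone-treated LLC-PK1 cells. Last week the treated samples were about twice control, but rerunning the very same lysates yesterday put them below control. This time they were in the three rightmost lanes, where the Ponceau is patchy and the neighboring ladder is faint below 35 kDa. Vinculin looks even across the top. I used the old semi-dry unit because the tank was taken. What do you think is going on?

Most likely the semi-dry transfer failed in the corner holding your treated samples. Ferritin heavy chain runs at about 21 kDa, right where the ladder is faint, and the Ponceau is patchy on that side. Vinculin, at about 120 kDa, only vouches for the top of the membrane. Bubbles, a dry edge or uneven electrode contact would all fit, whereas degraded lysate wouldn't affect the ladder.

I'd set yesterday's blot aside and repeat it:

1. Load the same lysates on a 12 to 15% gel, alternating control and treated lanes so position can't mimic treatment.
2. Use the tank and a 0.2 µm membrane, at about 100 V for 60 minutes in cold buffer with 20% methanol. If you're stuck with the semi-dry, clean the plates, soak the papers fully, and center and roll the stack.
3. Check that Ponceau is even around 15 to 25 kDa before adding antibody, and normalize to total protein. If it is patchy again, Coomassie-stain the gel, where matching patches of leftover protein would confirm incomplete transfer.

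Last week's twofold increase is the more believable result, provided that Ponceau was even. If it returns on a clean transfer, confirm it with independently treated cultures.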